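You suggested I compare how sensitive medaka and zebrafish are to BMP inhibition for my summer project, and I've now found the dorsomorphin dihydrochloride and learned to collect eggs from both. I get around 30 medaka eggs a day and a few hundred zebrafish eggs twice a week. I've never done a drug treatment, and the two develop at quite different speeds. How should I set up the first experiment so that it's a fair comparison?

Dechorionate both species, match by developmental stage, and run a dose series in each. Zebrafish chorions can greatly weaken this salt's effect, so leaving them on could distort the comparison.

1. Keep both at 28°C, separating the medaka eggs and removing their filaments.
2. Dechorionate, controls included: zebrafish in 0.5 mg/ml pronase at 3 hours, medaka with pronase then hatching enzyme. Rinse well and keep submerged on thin agarose.
3. Dilute a 10 mM aqueous stock in embryo medium to 3, 10 and 30 μM, with a drug-free control.
4. Use 3 ml per well for seven embryos, repeating over three or four collections.
5. Start at late blastula, roughly 4 hours for zebrafish and 7 to 8 for medaka.
6. Wash three times when each finishes epiboly.
7. Once controls finish forming somites, score embryos blind as normal, mildly dorsalized, severely dorsalized or dead.

Practise on zebrafish first, looking for shortened or coiled tails. Whether medaka's tough chorion matters is uncertain, so treat spare intact eggs alongside to check.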